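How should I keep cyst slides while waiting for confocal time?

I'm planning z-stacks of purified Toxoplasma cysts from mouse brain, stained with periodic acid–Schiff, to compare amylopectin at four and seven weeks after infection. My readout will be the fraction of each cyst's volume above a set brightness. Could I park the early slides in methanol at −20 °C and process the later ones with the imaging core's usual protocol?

**Best answer:** Treat both ages alike, or preservation could masquerade as an age effect. For mouse brain cysts of one type II line, fixing and storing in cold methanol gives weaker fluorescence with this stain than paraformaldehyde and cold buffer, though the broad pattern over infection persists. In your stacks, dimmer staining would leave fewer voxels above threshold, so don't merge values across methods. Since you're starting fresh, put both sets through 4% paraformaldehyde in phosphate-buffered saline for 30 minutes and refrigerate them in plain buffer at 4 °C.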